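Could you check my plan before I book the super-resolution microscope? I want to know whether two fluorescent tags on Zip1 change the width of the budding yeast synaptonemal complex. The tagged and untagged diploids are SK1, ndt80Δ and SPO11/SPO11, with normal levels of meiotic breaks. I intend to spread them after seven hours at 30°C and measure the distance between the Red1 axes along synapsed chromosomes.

Go ahead with the arrested cultures. Deleting NDT80 causes trouble when you compare how much synapsis break-poor mutants achieve. During a long hold, some weak spo11 alleles catch up, probably by continuing to make breaks, while others barely improve. That comparison needs NDT80 cells staged by Red1.

Your strains already make normal numbers of breaks, so there is no shortage for extra time to conceal. Arrest simply supplies more synapsed chromosomes to measure. Spread all three strains together, image them with identical settings, and compare their axis spacing.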